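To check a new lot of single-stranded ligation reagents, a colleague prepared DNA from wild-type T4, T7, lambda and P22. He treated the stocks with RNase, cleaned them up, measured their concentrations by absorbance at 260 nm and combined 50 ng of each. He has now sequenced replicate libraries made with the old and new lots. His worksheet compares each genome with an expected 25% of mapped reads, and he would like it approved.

The 50 ng portions were calculated from the absorbance of clean stocks, and that makes 25% the right benchmark.

T4 needs special handling when its input is set by Qubit. The dye appears to under-read its glucosylated, hydroxymethylated DNA about threefold, so extra material enters the pool. Single-stranded ligation recovers that material fairly well, and T4 ends up with roughly two to three and a half times its nominal share. Here no dye reading determined any volume, so that hidden surplus was never added. Multiplying T4's mass by three would create an error. Nor is there reason to expect its near disappearance, which happens with multiple displacement amplification.

He should finish the analysis as planned:

1. Keep the expected share at 50/200, or 25%, for each genome. The RNase treatment and cleanup have already dealt with the RNA and free nucleotides that would inflate absorbance.
2. Map every library to the same four references with the same filters, so that processing differences cannot pass for reagent differences.
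3. Divide each genome's count by the total mapped to all four. Read shares follow mass, so no adjustment for genome length is needed.
4. Divide each observed share by 0.25 to obtain its relative recovery.
5. Compare those recoveries between lots, using the spread among replicates to judge whether a difference matters.
6. Accept the new lot if it agrees with the old one within the laboratory's usual tolerance.

T4 may fall somewhat below a quarter with both lots, since ligation may still carry a moderate penalty for modified DNA and absorbance is itself imperfect. The size of that penalty is poorly established. If he wants to know it, he can sequence matched absorbance-balanced pools containing either wild-type or less modified T4. His lot check does not depend on that, and the worksheet can be approved as written.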